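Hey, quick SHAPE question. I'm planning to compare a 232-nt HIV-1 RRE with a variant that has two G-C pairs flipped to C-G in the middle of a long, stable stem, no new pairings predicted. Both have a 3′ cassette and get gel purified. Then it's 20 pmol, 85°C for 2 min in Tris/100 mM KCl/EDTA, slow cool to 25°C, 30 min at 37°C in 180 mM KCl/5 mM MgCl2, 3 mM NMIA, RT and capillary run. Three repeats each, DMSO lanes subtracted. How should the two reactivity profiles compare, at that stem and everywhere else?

The slow cool catches my eye, because the RRE can adopt alternative folds, and refolding conditions can influence their proportions. To distort your comparison, though, cooling or NMIA would have to treat the two RNAs differently. Both get identical handling, and flipping two G-C pairs inside a long helix changes its stability only modestly, with no competing pairing predicted. NMIA also reports mainly on flexibility, with little base preference.

So the profiles should overlay within replicate scatter. The four swapped nucleotides and their paired neighbours should be near zero in both, and the same loops, bulges and junctions should react elsewhere. That would indicate that the variant preserves the fold.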